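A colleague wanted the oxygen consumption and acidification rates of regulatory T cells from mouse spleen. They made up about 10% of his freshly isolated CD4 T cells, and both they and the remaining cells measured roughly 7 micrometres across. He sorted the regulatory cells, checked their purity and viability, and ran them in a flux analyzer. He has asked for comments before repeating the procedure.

Sorting was the right choice. Purification can be wasted effort when a minority of very large cells already supplies most of the signal. That can happen with neurons in overnight adult rat dorsal root ganglion cultures, where it is checked by washing neurons out of sister wells. His cells, however, are the same size as their neighbours, so there is no comparable reason to expect them to dominate either rate. An unsorted well would mainly report on the other T cells. He should keep sorting and express the rates per viable cell.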